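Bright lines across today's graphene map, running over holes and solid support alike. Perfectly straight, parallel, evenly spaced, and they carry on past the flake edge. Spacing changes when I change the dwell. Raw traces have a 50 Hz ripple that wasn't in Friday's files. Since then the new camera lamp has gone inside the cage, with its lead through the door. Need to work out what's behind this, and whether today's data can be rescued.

This is almost certainly mains pickup, brought into the cage by the lamp or its lead. The lines ignore the sample and move with dwell, which fits 50 Hz aliasing against my pixel timing.

I'll hold the pipette still and compare the 50 Hz peak with the lamp on, unplugged at the wall, and removed with its lead.

- If unplugging cures it, the supply is responsible, so I'll unplug during scans or use a battery LED.
- If only removal works, the lead is acting as an antenna or holding the door ajar, and needs to stay outside.
- If neither works, I'll check whether I disturbed the cage ground or electrode connection.

Today's data are probably recoverable, since I have the raw traces, provided the amplifier didn't clip. Working on a copy, I'll recompute each pixel by averaging its settled current over a whole number of 20 ms periods. For shorter records, I'll fit and subtract a 50 Hz sinusoid, using timestamps to carry the phase across pixels. Filtering the image itself could erase real wrinkles.

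The check is that the solid support returns to Friday's baseline without stripes. I also need to look for false landings triggered by the ripple, because those pixels need remeasuring. From now on, I'll keep averaging windows at multiples of 20 ms.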